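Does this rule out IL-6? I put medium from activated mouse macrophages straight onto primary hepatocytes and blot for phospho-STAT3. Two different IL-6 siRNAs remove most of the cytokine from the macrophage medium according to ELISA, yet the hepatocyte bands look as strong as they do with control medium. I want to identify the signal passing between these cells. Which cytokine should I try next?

**Best answer:** Most people would move to another candidate, but the remaining IL-6, helped by related cytokines, may still saturate STAT3 activation. Even a good knockdown would then look ineffective.

Test control medium neat and at 1:5, 1:20, 1:50 and 1:100 in serum-free medium, going further if the signal holds. Choose a dilution just below the plateau and well above baseline. Fix it, then compare identically diluted control and knockdown media in independent replicates. A drop supports a contribution from IL-6 at that dose. Report your undiluted result too.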